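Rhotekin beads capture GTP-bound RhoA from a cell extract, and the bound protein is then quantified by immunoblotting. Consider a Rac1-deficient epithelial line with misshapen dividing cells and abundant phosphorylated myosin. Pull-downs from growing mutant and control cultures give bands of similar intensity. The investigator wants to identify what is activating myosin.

RhoA remains a candidate. A pull-down pools every cell in the dish, so an increase confined to G2, which Rac1 loss can cause, barely changes the band. Repeat it for both genotypes using asynchronous cells, G1/S cells from a double thymidine block and, most importantly, G2 cells held in about 9 µM RO-3306 for 16–20 hours. Verify enrichment by DNA content, and harvest without a recovery period, since the lines may enter mitosis at different speeds. Compare the genotypes' ratios of bound to total RhoA separately for each condition.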